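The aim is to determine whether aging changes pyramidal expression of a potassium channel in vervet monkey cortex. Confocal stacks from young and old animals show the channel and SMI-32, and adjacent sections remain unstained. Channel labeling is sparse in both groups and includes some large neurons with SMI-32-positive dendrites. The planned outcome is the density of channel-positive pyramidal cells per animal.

Before comparing ages, we will verify cell identity by staining adjacent sections for the channel and neurogranin under unchanged channel conditions, and by tracing double-labeled dendrites to their origins. Pyramidal classification requires neurogranin overlap plus a pyramidal soma whose dominant apical dendrite faces the pia. Unchecked cells will receive no provisional pyramidal label, and conflicts will remain unresolved.

Counting SMI-32 overlap alone could turn an age effect in large multipolar interneurons into an apparent pyramidal one. This concern rests on limited macaque observations, and these checks will test whether it applies to vervets.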